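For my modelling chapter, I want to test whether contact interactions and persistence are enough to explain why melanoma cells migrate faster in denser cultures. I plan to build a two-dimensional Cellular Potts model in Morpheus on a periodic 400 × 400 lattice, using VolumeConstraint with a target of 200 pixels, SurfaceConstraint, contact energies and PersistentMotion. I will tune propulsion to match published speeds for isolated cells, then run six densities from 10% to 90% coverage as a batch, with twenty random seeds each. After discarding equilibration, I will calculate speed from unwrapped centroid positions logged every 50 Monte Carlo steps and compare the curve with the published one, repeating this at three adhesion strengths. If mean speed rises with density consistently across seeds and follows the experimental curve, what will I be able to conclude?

Your speed comes from the centroid of all the pixels carrying a cell's identity, and nothing you have listed requires those pixels to stay together. VolumeConstraint controls their number, and SurfaceConstraint makes extra boundary costly, but neither forbids a cell from splitting. With propulsion and favourable contacts, a piece can detach and persist among neighbours more easily than in open medium. Your dense runs could then contain both whole cells and broken ones, whose centroids shift abruptly as distant pieces grow or vanish. The logger would report them all as migrating cells, and a fast minority could lift the mean.

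Tuning on isolated cells would not expose that, because the risk grows with contact. Twenty seeds would reproduce it faithfully, and a dependence on adhesion could be part of the same artefact. I cannot say that it will happen at your parameters, but it could produce exactly the trend you hope to see.

Several other things worry me less. Unwrapping deals with jumps at the periodic boundary, and discarding equilibration removes the initial pushing apart. You have about 80 to 720 cells per run, so sampling is adequate, and even at 90% coverage there is room for every cell's target area, making it unlikely that slow cells are squeezed out of existence. Boundary jitter remains relevant, though, since even intact cells can wobble more in contact without travelling farther, and 50 steps has no inherent relation to the experimental frame interval.

So add ConnectivityConstraint before tuning propulsion, confirming in snapshots from a dense pilot that cells stay whole. Then run the batch, calculating speed over an interval matched to the experiment as a fraction of the isolated cells' persistence time.

If the rise remains and follows the published curve without retuning at each density, you can conclude with good confidence that contact interactions and persistence, in deformable cells that cannot overlap, are sufficient to reproduce it at the adhesion strengths that fit. That would not establish that melanoma cells use this mechanism, but it would show that the curve alone does not require an additional signal.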